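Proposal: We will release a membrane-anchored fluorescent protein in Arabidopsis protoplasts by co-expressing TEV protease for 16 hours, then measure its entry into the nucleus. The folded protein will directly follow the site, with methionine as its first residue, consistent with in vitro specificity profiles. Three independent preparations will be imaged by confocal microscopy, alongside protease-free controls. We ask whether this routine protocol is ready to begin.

Review: The release step is justified by measurements on a different kind of substrate. Such extrapolations tend to predict the behaviour of the original material, even where it no longer applies. In colloid work, a dose scaled from long polymer chains can leave coated beads wholly unclumped when short chains are used.

Here, profiles from purified reactions may exaggerate release in a living cell. Protein that never left the membrane could then be reported as poor at nuclear entry.

In mammalian reporters, a TEV site flush with a folded domain can remain mostly intact overnight, probably because the enzyme cannot easily get at it. A methionine following the cut, though tolerated in vitro, can nearly abolish what cleavage there is. Whether protoplasts behave alike needs testing, so I would not start yet.

Please retain glycine after the cut and add a charged spacer of about ten residues before the fluorescent protein. Compare the two designs by immunoblot at the same subsaturating protease dose. Proceed once a design shows almost complete cleavage and a stable released fragment.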